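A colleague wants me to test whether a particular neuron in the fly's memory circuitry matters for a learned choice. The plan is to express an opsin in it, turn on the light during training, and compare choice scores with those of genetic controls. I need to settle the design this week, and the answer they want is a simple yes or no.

The standard move is to use full power and read no difference as no role, but that can miss a real contribution. In two mushroom body output cell types, learning effects are sometimes detectable at low doses and not at the highest. Dim light alone also fails, since activation sometimes registers only at the highest. I'll have to check how my neuron behaves.

I'll run three doses, including a low one, each with genetic controls, and retest any lone effect. I'll answer no only if all three are null and the opsin demonstrably works.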